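Does a mutation said to stop something really stop it? The Y512A version of the CLC-0 chloride channel supposedly holds one of its two gates open, letting researchers study the other. Yet that gate keeps closing, and its closures get credited to the wrong gate. Whenever an excluded source still contributes, its signal is assigned to whichever source we believe remains.

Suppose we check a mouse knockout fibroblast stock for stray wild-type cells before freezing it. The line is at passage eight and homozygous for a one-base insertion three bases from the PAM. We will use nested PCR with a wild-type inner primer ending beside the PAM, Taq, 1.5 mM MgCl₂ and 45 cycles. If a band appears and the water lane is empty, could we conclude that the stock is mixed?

The source assumed silent here is the insertion allele. Taq can prime on it despite the mismatch, and its product would be credited to wild-type cells, condemning a pure stock. The band alone therefore proves nothing. Channel researchers can exclude many unwanted closures by length, but these bands look identical, so discrimination has to happen in the tube. Whether hotter annealing is enough varies among laboratories and must be checked.

1. Prepare wild-type template and a sequence-verified plasmid carrying the insertion, at matched copy numbers.
2. Run both across an annealing gradient. Ordinary mix can discriminate at 16–30 cycles.
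3. Also titrate MgCl₂ from 0.75 to 1.5 mM at 200 µM dNTPs, sampling closely around 0.8–1.0 mM, where indels can stay blank through 45 cycles.
4. Select conditions giving three wild-type positives and no mutant band. Measure sensitivity with mixtures, aiming for about 1% wild type.
5. Retest the stock, and treat a band as evidence of mixing only under those conditions.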